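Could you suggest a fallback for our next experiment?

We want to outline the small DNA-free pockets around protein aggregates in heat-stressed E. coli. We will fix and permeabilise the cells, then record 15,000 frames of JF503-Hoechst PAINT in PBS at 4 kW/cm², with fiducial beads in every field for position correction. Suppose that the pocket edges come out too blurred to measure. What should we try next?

Drift is the usual suspect, but your beads already let you remove it.

I would turn to the ingredient that was never optimised because the technique works without anything special in it. A solution can be irrelevant to how a label switches on and off and still influence its brightness, probably by altering the dye's surroundings. Since precision depends on photon count, an adequate medium can cost detail.

For you that ingredient is PBS, in which this probe is comparatively dim. The extra scatter will spill localisations into the pockets, and you could abandon a measurable structure as too small.

Try fresh 100 mM Tris, 100 mM cysteamine (MEA) and 10 mM NaCl, adjusted to pH 8.0 after the MEA goes in. You need no oxygen scavenger. Although the probe doesn't require a switching buffer, expect this recipe to take precision from roughly 18 to 12 nm. Don't drop the MEA to prevent blinking, because binding events last about as long as in PBS. Reimage the same cells after three washes, leaving the settings alone, and check photons per frame before you merge localisations and measure the edges again.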